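A crisp cell outline at 480 nm, but bright internal spots at 400 nm: that detail stays with me from my reading on voltage sensors. The spots, probably acidic compartments, ignore voltage yet enter any whole-cell average. The cure is to measure only surface pixels.

Weighing dividing cells has a similar catch. Swelling, possibly through ion uptake, can add mass that passes for biosynthesis, so one repeats the measurement with swelling inhibited. Both times, a bystander enlarges the sum attributed to the target.

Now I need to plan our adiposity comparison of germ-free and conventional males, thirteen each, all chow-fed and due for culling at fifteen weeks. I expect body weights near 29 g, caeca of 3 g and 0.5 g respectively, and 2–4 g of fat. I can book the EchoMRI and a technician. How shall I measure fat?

Scanning would be my whole-cell average, with the caecum as the internal spots. EchoMRI is known to count germ-free caecal contents as fat to a varying degree, so I'd overstate that group and might call unequal mice equal.

Removing the bystander and repeating won't transfer, because conventional mice read fatter when rescanned without a caecum. Deducting it from body weight wouldn't alter the faulty reading.

I'll make dissected depots my primary measure. The technician will weigh each mouse and remove and weigh its caecum before passing it over coded. I'll weigh interscapular brown, inguinal and visceral fat, keeping boundaries constant, and compare grams with body mass minus full caecum as covariate.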